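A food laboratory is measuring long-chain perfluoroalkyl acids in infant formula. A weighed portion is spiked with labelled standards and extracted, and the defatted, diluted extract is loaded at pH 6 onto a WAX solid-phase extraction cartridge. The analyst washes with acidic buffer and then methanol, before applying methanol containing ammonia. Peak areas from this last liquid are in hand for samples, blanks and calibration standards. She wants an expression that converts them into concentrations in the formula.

Begin by following the analyte through the preparation.

1. Let the portion have mass m and contain an amount A of one acid. Let b be the proportion that survives extraction and binds to the sorbent. The bound amount is A × b.

2. Let the washes remove a proportion w, and let the basic solvent release a proportion e of what remains. The final liquid then contains A × b × (1 − w) × e.

3. Decide whether w is small. It can approach one when the sorbent is amine-coated magnetite, Fe3O4-PSA, because organic solvent alone releases long-chain PFAS from those particles. In that case the organic wash would be the fraction to measure. This analyst used a WAX, or weak anion-exchange, cartridge. Its amines remain protonated during the washes and hold the anions even in methanol, so w is close to zero.

4. Ammonia neutralises those amines, making e close to one. The last liquid therefore contains approximately A × b, and she has measured the correct fraction.

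5. An amount S of matching labelled standard, added at the start, undergoes essentially the same losses. The final liquid contains S × b × (1 − w) × e of it. Dividing the analyte amount by the standard amount cancels the shared factors and leaves A/S.

6. Let R be the analyte's peak area divided by the standard's. Calibration gives the relative response k, defined by R = k × A/S. Rearranging gives A = R × S/k.

7. Divide by the sample mass to obtain C = R × S/(k × m). With S in nanograms and m in grams, C is in nanograms per gram.

She can apply this expression directly to her existing data, subject to the ordinary checks on blanks and labelled-standard response. There is no reason to analyse the methanol wash or repeat the extraction.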